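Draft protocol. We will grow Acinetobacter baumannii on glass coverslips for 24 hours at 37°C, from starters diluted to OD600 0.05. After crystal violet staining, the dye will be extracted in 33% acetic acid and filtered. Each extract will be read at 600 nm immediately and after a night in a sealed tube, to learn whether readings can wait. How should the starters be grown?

Comments. The culture stage before the assay is left open, and cells can carry the effects of that stage through dilution. With this species, static starters give much more biofilm than shaken ones at equal OD. That matters when coverslips are compared, or when you need plenty of biomass to remove.

Here, however, each cell-free extract is compared with itself. The starter may well change how much dye you collect, but it is the same dye in the same solvent at both readings. Shaken starters give usable biofilm, so the routine culture will do.

1. Grow the starters overnight on the shaker, and dilute to 0.05.
2. Grow, stain and extract the biofilms as drafted.
3. Read each extract twice, and divide its blank-corrected morning value by its initial one.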